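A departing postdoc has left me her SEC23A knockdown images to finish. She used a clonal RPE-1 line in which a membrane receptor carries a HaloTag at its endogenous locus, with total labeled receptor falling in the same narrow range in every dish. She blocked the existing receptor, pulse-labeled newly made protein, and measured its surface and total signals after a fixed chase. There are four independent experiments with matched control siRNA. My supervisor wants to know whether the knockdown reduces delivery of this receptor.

Knocking down one COPII paralog makes me ask whether a single summary per condition will do. It can fall short with a transfected cargo, where some cells make far more than others. The remaining paralog probably copes in modest expressers, and their numbers hide a defect in the heavily loaded minority.

Here the receptor comes from its own locus in a clonal line, and its level is nearly uniform across cells and conditions. There is no heavily loaded minority to hide. Dividing that narrow range into expression classes would mostly sort cells by noise, so I will use the ordinary pooled analysis.

First, I will confirm from her records that SEC23A was depleted in each experiment, and check that the images share acquisition settings and are not saturated.

Second, I will keep all healthy, labeled cells, using the same criteria in both conditions. Cells without surface signal stay in, since they may be real failures of delivery.

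Third, I will subtract background from both channels and divide surface by total signal for each cell.

Fourth, I will take one median per condition in each experiment and calculate R = knockdown median / control median. The percentage inhibition is 100 × (1 − R).

Fifth, I will test the four log R values against zero with a one-sample t test, because the experiments are the independent units. I will convert the mean and its confidence limits back to percentage inhibition and show all four points beside that estimate.

If delivery falls, I will report the size of the fall. If the estimate is near zero with a tight interval, I will say that this degree of depletion has little effect on this receptor at its natural level and at this chase time. A wide interval will mean that we need more repeats.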